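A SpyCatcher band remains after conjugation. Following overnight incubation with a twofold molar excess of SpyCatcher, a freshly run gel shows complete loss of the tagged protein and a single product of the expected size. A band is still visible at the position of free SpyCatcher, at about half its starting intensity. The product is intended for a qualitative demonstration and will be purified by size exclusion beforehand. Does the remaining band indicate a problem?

No, that is exactly what you should see. SpyCatcher reacts one-to-one with the tag, so a twofold excess leaves half of it unused. Complete loss of the tagged protein and a single product of the right size mean the conjugation worked.

Go ahead with size exclusion, where free SpyCatcher should elute after the conjugate. Superdex 75 suits products below about 70 kDa, and Superdex 200 suits larger ones. Run the fractions on a gel before pooling, and leave out the trailing edge if it contains SpyCatcher.

If the tagged protein is small and the peaks overlap, a trace of SpyCatcher is unlikely to matter for a qualitative demonstration. Using about a 1.2-fold excess next time would leave less to remove.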